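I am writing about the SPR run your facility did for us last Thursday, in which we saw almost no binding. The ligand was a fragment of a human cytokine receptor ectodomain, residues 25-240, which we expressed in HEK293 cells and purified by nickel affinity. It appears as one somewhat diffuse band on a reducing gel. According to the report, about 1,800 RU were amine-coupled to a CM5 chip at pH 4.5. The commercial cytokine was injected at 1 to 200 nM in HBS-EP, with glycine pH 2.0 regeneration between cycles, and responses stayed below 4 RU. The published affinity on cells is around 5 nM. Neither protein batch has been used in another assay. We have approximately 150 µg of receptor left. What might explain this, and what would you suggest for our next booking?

My best bet is that the receptor was inactivated on the chip, either by amine coupling at low pH or by the pH 2.0 regeneration. For a cytokine of around 20 kDa, 1,800 RU of active receptor should give several hundred RU at saturation, so you saw less than 1% of that. Before rebooking, check the first cycles and the unsubtracted traces. Early binding that disappears implicates regeneration, while similar responses on both flow cells suggest that reference subtraction is hiding something.

The next possibility is that one protein is inactive. The diffuse band is probably normal glycosylation, but a reducing gel says little about folding. Run 2 µg nonreduced to look for disulfide-linked aggregates, put 20 to 30 µg through analytical size exclusion, and check that residues 25-240 include the complete binding domains. Test the cytokine on responsive cells, for example by STAT phosphorylation if appropriate.

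Finally, the 5 nM affinity on cells may depend on a second receptor chain. Some isolated chains bind only in the micromolar range or undetectably, so check whether the published cells expressed a partner.

For the next booking, I would capture 200 to 400 RU of receptor through its His tag on an anti-His surface, which avoids modifying it and needs only a few micrograms. Run single-cycle kinetics without regeneration between injections, using threefold steps up to 1 to 2 µM if you can afford the cytokine. Buy it carrier-free and without a His tag. Please also bring a validated commercial receptor-Fc fusion, for capture on protein A or anti-Fc, and a conformation-sensitive antibody against your receptor if one exists.

If only the commercial receptor binds, remake yours with a size exclusion step, and consider the full ectodomain. If neither binds but the cytokine works on cells, add the partner chain. Your 150 µg is ample for all of this, so freeze it in small aliquots.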